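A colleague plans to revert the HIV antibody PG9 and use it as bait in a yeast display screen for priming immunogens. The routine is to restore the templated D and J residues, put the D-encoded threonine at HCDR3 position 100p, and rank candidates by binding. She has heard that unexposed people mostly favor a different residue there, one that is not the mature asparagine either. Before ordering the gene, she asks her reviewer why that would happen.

A quick screen with threonine would rank candidates against a junction that could misrepresent the B cells you need to prime. In PG9-like, 30-residue human HCDR3s, tyrosine is commonest at 100p.

The reason is not settled. Everyone builds their own junctions, so one donor's antibody need not be typical. Trimming and nucleotide addition might favor tyrosine, and the J segment's contribution is another possibility.

You can choose the residue without knowing the cause. Search deep repertoires from several unexposed donors for HCDR3s of this length that match from the D motif to the end. Preserve spacing, leave the V-D junction free, and put a wildcard at 100p. Count each clonotype once per donor, and check that the leader survives dropping any one donor.

That residue gives workable bait, although it has not been shown to select better immunogens. I recommend ordering the tyrosine construct and confirming hits against diverse natural precursors, whose other junction differences can defeat even a good binder.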